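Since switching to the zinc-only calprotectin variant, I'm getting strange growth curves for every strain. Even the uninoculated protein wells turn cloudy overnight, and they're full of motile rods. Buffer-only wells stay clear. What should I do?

Your variant stock is almost certainly contaminated with bacteria. Precipitation would not produce motile rods, and the clear buffer wells point to the protein or something added only with it. Set aside every run that used this batch, since those were mixed cultures.

To find the source, spread 10 µL each of the working stock, an unopened aliquot and any variant-specific diluent on LB or tryptic soy agar, and incubate at 30 °C for up to two days. If only the working stock or diluent grows, replace it. If the unopened aliquot grows, suspect the columns, purification buffers or concentrators.

In that case, I would make a new prep. Clean the system and compatible columns with 0.5 M NaOH, use freshly filtered buffers and a new concentrator, and keep dialysis cold. As the very last step, pass the protein through a low-binding 0.22 µm filter, remeasure its concentration and freeze single-use aliquots at −80 °C. Prerinsing the filter with sterile, metal-free buffer limits zinc carryover.

If protein is scarce and the stock is clear, you can filter it for pilot work, but proteases and siderophores will remain, so check it on a gel and confirm zinc binding. Before restarting, incubate protein in uninoculated medium for 48 hours, then test one familiar strain alongside wild-type calprotectin.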